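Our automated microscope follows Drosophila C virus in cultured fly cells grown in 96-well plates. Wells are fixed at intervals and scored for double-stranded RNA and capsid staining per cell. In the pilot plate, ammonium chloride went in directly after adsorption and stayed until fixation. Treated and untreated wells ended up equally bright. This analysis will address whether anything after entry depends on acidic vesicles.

The primary variable will be the time at which the drug is first added. The pilot cannot settle the question, because a dose tolerated from the outset can strongly inhibit when introduced during rapid growth. Imaging more cells on the same schedule would preserve that blind spot.

1. We will locate the exponential rise in untreated, synchronously infected wells.
2. Separate wells will start the same dose after adsorption, before the rise, at its midpoint, at its end and on the plateau. Starts around the rise will be less than a sixth of a cycle apart.
3. Each start will have a control with matching liquid handling, plus a well fixed at addition. All remaining wells will be fixed together.
4. We will plot log10(treated/control) of background-corrected signal against start time, and titrate parallel unfixed wells.

A dip will identify a drug-sensitive window. Attributing it to acidity will require vesicle pH measurements and confirmation with bafilomycin. We will call acidification dispensable only if every start is harmless despite verified neutralization. How often early dosing hides an effect is unknown, so either outcome is plausible.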